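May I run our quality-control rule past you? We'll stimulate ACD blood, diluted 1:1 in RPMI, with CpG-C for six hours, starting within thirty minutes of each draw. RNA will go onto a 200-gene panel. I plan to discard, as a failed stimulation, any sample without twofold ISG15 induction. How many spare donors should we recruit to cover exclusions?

Delayed processing would be the usual fear, but your half-hour limit deals with that.

Your rule, though, defines success by a response known from purified cells. In a more complex sample, a working stimulus may switch on a different program, which such a filter reads as failure. Here ISG15 could exclude most of your responsive blood samples, however many spares you recruit.

With your anticoagulant and timing, oligonucleotides such as CpG-C can induce largely IL-1/NF-κB genes and little or no interferon response, unlike the small molecules R837 and R848. The mechanism is unresolved and other groups' findings conflict, so verify it before fixing the rule.

Pilot a few donors with CpG-C, R848 and recombinant IFN-α, scoring inflammatory and interferon genes separately against unstimulated wells. If the controls raise ISG15 but CpG-C raises only genes like IL1B, CCL3 and NFKBIA, exclude endotoxin and base acceptance on those. Estimate your spares from failures under the revised rule.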